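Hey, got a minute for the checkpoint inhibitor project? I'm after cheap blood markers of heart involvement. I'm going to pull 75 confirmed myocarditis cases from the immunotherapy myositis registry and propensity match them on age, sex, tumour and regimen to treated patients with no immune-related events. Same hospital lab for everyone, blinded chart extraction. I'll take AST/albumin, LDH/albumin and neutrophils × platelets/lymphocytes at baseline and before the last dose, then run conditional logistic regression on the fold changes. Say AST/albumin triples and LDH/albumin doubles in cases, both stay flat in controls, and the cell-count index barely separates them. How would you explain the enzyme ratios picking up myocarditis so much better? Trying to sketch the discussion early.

The explanation depends on where the enzymes come from. AST and LDH leak from injured heart, but also from skeletal muscle, liver and other tissues. Once in plasma they join a common pool, and routine activity assays retain no record of their source. Cases drawn from a myositis registry will have myositis as well as myocarditis, while the controls have neither. Matching on age, sex, tumour and regimen leaves that difference intact.

Skeletal muscle is easily a large enough source. It weighs roughly 20–30 kg against about 0.3 kg of heart, and myositis alone can readily triple AST and double LDH. The same result could therefore appear with no cardiac injury at all. Taking fold changes removes baseline differences but preserves the new muscle leak, and regression cannot separate two conditions that always occur together in the sample.

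Dividing by albumin adds no cardiac specificity. An inflammatory fall from 40 to 32 g/L would raise both ratios by only 25%, so it could amplify the pattern but hardly create it. The cell-count index does not measure tissue leakage, which makes its weaker separation unsurprising.

The discussion should not claim that the ratios detect myocarditis better. The likeliest reading is that they mainly detect skeletal muscle injury, with a cardiac contribution that this design cannot isolate. Testing for heart involvement requires controls from the same registry who have myositis but had myocarditis adequately excluded, sampled at comparable times. The question then is whether the ratios add anything after accounting for creatine kinase and muscle severity, and much of the separation will probably disappear. Troponin I is the better cardiac comparator, since diseased skeletal muscle can raise troponin T. Without that comparison, the supportable claim is only that the ratios distinguish myositis with myocarditis from treatment without immune-related events.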